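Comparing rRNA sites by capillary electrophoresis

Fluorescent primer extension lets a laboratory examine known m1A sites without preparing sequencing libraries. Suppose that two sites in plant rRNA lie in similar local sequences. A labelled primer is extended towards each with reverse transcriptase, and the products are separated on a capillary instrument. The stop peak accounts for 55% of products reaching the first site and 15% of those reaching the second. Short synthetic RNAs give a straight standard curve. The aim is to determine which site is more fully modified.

Measure each site independently by LC-MS before ranking them. From the same RNA preparation, isolate a fragment containing each site alone, digest it to nucleosides, and quantify with an isotope-labelled internal standard. Occupancy equals the molar m1A/A ratio times the number of adenosines in the fragment, with an error of roughly 10%.

Peak areas fall short because reverse transcriptase can read through m1A, to an extent that can differ widely between similar sequences. Electrophoresis misses all such bypass, including events that sequencing would reveal as mismatches. The smaller peak could therefore belong to the more methylated site. A straight standard curve does not resolve this, since a short template may arrest the enzyme far more efficiently than native RNA does.

Once a stop is confirmed as m1A and corrected for background, its fraction is a lower bound, provided short and long products are recovered equally. Divide it by measured occupancy to calibrate that site for that protocol only. Evidence for unequal detection is limited and folding is only its suspected cause, so check each enzyme this way.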